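A mass spectrometrist naturally expects desalted peptides to be clean. But routine C18 desalting of peptides from immune HLA molecules loses some and lets detergents and polymers through, which probably dampen the signal of the remainder. Fewer peptides may be identified.

A marine chemist who pools two cartridge extracts of seawater can also end up seeing less. Negatively charged surfactants mask positively charged ones in a dye test, probably by pairing with them. Both preparations leave the target in obstructive company.

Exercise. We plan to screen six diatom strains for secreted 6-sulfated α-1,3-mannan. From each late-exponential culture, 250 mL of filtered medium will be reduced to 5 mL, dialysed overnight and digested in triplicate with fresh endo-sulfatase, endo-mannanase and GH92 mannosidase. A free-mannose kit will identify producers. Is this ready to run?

Solution. The preparation gathers all large molecules together, and whatever accompanies a target can suppress the reaction that reveals it. Dialysis, like C18, removes salt while keeping potential interferents. Other sulfated glycans may inhibit these enzymes, so producers could be discarded.

Two changes are needed. First, digestion can fail completely in desalted exudate, making negatives inconclusive. Enrich by anion exchange, starting with a 1.35 M NaCl wash and 2.5 M elution, and locate each strain's mannose-rich fractions by acid hydrolysis. Desalt, digest, and check negatives with a mannan spike. Second, the enzymes leave mostly mannose-6-sulfate, so add an exo-acting sulfatase before using the kit.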